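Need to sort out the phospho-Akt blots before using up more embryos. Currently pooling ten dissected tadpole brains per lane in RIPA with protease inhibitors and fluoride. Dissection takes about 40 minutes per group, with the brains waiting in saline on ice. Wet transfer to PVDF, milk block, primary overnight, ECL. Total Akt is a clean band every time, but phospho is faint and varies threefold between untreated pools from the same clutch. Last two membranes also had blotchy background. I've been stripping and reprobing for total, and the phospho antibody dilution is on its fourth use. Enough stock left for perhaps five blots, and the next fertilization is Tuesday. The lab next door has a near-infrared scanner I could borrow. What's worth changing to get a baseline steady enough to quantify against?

The 40-minute wait is my main suspect, because Akt phosphorylation drifts even on ice. On Tuesday I'd change these together:

- Freeze each brain immediately in a tube on dry ice.
- Lyse in cold RIPA with a fresh, complete phosphatase inhibitor cocktail, since fluoride alone is insufficient.
- Use filtered 5% BSA in TBST for blocking and fresh primary, typically 1:1,000. Milk and reused antibody may explain the faint, blotchy signal.
- Borrow the scanner and skip stripping. Detect phospho and total together on low-fluorescence PVDF with different host species, or run duplicate lanes if the hosts match.

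Spend one blot on four untreated pools, a PI3K-inhibited pool and insulin-stimulated cell lysate. If only the positive control is strong, load more protein. If pools still vary, lyse directly in hot SDS buffer.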